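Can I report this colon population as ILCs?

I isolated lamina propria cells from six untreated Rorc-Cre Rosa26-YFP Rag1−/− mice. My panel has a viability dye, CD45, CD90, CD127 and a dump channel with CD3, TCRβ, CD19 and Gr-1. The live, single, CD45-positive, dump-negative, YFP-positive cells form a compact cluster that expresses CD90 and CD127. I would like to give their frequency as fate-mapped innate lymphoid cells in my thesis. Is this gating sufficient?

Best answer: Yes, report them as you planned. This gate causes trouble in mice that have T cells, because αβ T cells carry the Rorc reporter too and can lose enough surface CD3 and TCRβ to pass as ILCs. They can then make up half the gate or more, and you would need to exclude CD5-positive cells. Your animals are Rag1-deficient, so they make no mature T cells to leak in. You need no CD5 stain or correction. Divide the gated count by the live CD45-positive count for each mouse.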